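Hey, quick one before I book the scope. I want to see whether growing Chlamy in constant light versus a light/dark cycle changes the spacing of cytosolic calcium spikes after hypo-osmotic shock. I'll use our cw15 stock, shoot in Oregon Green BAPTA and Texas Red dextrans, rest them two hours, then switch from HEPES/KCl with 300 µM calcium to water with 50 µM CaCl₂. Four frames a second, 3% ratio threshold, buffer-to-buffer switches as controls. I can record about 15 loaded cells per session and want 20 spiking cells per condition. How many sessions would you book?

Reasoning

If half to two thirds of the cells spike, 15 cells per session means two or three sessions per condition, or about six overall. Repetitive calcium spikes are a reasonable expectation for Chlamydomonas under hypo-osmotic shock, but that arithmetic assumes this stock responds.

What could leave me with almost no spiking cells? Four frames a second should catch events lasting seconds, and the reference dye and buffer switches should show whether 3% clears noise and motion. Two hours allows recovery from loading, and the water still supplies calcium down a steep inward gradient. None of those looks fatal.

The strain bothers me more, because cw15 lacks a normal wall and the stimulus is mechanical. My first thought is that a naked cell should swell more and respond more strongly. But it already lives in dilute medium by expelling water through its contractile vacuoles, and going from a light buffer to water is probably a small absolute osmotic step. It may accommodate that by rounding slightly and pumping faster, with little change in membrane tension. A walled cell instead presses against its wall, which could supply the load that triggers mechanosensitive channels. So cw15 could load well and look healthy while giving few or no spike trains. I can't be certain, but I think that is likely enough to make six sessions a poor bet, especially since measuring spacing requires repeated spikes in each cell.

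I would book one session now, split between cw15 and a walled wild type under the same shock. Expect to run the light comparison in the walled strain over about six further sessions, confirming that number from the pilot's fraction of repeatedly spiking cells.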